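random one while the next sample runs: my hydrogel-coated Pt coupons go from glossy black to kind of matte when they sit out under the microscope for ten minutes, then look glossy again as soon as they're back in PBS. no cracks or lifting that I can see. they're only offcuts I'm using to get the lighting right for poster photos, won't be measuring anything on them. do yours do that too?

That's normal for hydrogel coatings. The wet surface is smooth and reflective, and as water evaporates the gel shrinks onto its underlying texture and scatters light. PBS swells it again, so the gloss returns.

For the photos, set the lighting with one offcut, then bring out a fresh one, wick the edge with a tissue and shoot within a minute or two. A quick dip in deionised water first prevents salt specks, and tracing paper between the lamp and coupon softens the glare.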